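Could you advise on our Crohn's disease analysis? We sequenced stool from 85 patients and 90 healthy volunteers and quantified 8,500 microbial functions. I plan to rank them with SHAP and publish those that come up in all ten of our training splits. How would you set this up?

I would start with Gini importance, averaged over 20 differently seeded forests per split. Requiring ten appearances punishes unstable rankings, and SHAP can empty your list while predicting equally well. Keep functions above the knee of each sorted importance curve, refit on them for up to five rounds, and intersect the splits after each. If your best-AUC list is tiny, revisit earlier ones, since clearly distinct patients remain classifiable after informative functions are lost. Reports on Gini's advantage are mixed, so tally selections under both metrics using your existing splits.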